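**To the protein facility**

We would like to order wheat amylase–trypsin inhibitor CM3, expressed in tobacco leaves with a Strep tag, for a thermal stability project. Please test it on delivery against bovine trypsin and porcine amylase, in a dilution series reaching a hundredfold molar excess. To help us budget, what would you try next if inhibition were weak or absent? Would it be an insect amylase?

**Reply**

Too little inhibitor would be an unlikely explanation at that excess. We would question whether a component produced by itself in another species has the activity of the original mixture at all. When it doesn't, trying more versions of the expected target may just yield more negatives.

Your CM3 would lack its wheat partners, though whether that matters is unsettled. You could pay for new amylases and repeat preparations, then wrongly write off the protein as damaged.

CM3 from both human cells and Pichia can fail against amylase and trypsin, and insect amylase is no assured rescue. The human-cell protein inhibits α-glucosidase, so we would try that next, without promising that leaf-made CM3 will match it. Budget for a fresh-protein titration at pH 6.8, with acarbose and a mock leaf purification as controls. If that is negative, we would try a second α-glucosidase source and check folding by circular dichroism.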